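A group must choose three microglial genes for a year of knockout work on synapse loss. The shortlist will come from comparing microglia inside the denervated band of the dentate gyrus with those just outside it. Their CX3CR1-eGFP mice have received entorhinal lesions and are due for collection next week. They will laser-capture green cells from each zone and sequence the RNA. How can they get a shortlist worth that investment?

Each gene count comes from a cell that was both seen and recovered with usable RNA. Plain freezing usually leaves soluble eGFP faint, while fixation lowers RNA yield and quality. A sound ranking therefore needs fluorescence preserved without aldehydes, which sucrose provides.

Perfuse with 20 ml phosphate-buffered saline (PBS), then 20 ml of 20% sucrose in PBS. Soak the unfixed brain overnight in cold 30% sucrose, then freeze. Bright cells stay identifiable through ethanol and xylene, with RNA integrity numbers above 8 achievable. Evidence is limited, so verify both on one slide first.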